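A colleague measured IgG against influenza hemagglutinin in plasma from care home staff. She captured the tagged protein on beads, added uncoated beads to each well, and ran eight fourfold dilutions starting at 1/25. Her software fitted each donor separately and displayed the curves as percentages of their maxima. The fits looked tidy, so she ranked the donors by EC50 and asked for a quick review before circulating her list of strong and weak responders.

The ranking should wait until the curves have been overlaid in raw fluorescence units. Plasma samples can level off at heights that differ by orders of magnitude, and that height can reflect antibody level. The percentage display hides it and EC50 discards it. Two donors with the same midpoint get the same rank even if one is a hundred times brighter throughout.

If the plateaus differ widely, she should subtract the uncoated-bead signal and calculate the area under each curve against log dilution, using one range for everyone. She should also calculate log(coated-bead signal / uncoated-bead signal) at 1/100. That reading can be informative even where a donor's own curve is nearly flat. Refitting with a shared maximum would misdescribe such data.

Evidence for these readouts comes from one assay format, so she should compare them and EC50 with an independent quantitative assay by Spearman correlation, checking the plots for flattening among strong donors. Her present ranking is reasonable if the raw curves share a plateau and differ mainly by sideways shifts.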